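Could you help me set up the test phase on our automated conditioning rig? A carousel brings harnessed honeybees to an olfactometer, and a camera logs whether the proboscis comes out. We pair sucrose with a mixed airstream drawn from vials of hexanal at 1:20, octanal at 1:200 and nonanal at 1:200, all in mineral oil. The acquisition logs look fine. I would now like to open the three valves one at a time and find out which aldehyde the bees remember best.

Add a vial of each aldehyde at 1:2000, tenfold below your weakest training vial. The camera records only yes or no, and at training strength even a poorly remembered odour can earn a yes. Your existing vials could therefore make unequal memories look alike.

Pilot this first. The tenfold guideline rests on limited evidence from hexane on filter paper, and oil releases odorants differently. Go lower if everything still matches the mixture, or try an intermediate dilution if all responding collapses. Check that separate bees can learn and discriminate each aldehyde at your lowest level.

Then train at least 30 bees. Program unrewarded tests of every aldehyde at 1:2000, then 1:200, then 1:20, shuffling odour order within levels. Between tests, reward the mixture for 0.5–1 second. Keep bees that continue responding to it, and report how many you drop.

Run Cochran's Q, followed by nine McNemar comparisons with the mixture at 0.05/9, and give the proportions. The best learnt aldehyde should keep drawing responses at a dilution where the others fade.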